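A plant physiologist would assume that brief measuring flashes are harmless, since they add so little light. In cold, brightly lit Arabidopsis, however, flashing more often than hourly can apparently inhibit photosynthesis, possibly by overloading electron carriers while repair is slow.

A microscopist might equally trust a faintly expressed probe for the membrane lipid PI3P. But the probe withholds that lipid from its normal work, and the cell's central recycling compartment disperses even in dim cells. By different routes, both measurements disturb their living subjects.

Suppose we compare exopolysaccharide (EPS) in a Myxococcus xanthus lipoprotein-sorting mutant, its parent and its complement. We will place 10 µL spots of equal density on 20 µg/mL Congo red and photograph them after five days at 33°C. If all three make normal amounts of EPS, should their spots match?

These cells also have to function while exposed to the measuring tool, so its effects may be blamed on them.

| Case | Tool | What suffers | False reading |
|---|---|---|---|
| Plant | Flashes | Photosynthesis | Cold injury |
| Animal cell | Lipid probe | Compartment supply | Naturally scattered membranes |
| Bacterium | Congo red | Growth | Low EPS |

The spots need not match. An ordinary staining dose can inhibit an envelope mutant, leaving less material to colour. The complement would look normal because it regains dye tolerance. How often this happens is unknown, as the evidence is narrow.

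To interpret a difference:

- Plate tenfold dilutions in triplicate with and without Congo red. Divide counts with dye by counts without, and compare strains.
- Stain separate 0.5% agar cultures with 50 µg/mL calcofluor white or 20 µg/mL trypan blue, including an EPS-negative control.
- Report reduced EPS only when growth is comparable and several stains are weaker.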